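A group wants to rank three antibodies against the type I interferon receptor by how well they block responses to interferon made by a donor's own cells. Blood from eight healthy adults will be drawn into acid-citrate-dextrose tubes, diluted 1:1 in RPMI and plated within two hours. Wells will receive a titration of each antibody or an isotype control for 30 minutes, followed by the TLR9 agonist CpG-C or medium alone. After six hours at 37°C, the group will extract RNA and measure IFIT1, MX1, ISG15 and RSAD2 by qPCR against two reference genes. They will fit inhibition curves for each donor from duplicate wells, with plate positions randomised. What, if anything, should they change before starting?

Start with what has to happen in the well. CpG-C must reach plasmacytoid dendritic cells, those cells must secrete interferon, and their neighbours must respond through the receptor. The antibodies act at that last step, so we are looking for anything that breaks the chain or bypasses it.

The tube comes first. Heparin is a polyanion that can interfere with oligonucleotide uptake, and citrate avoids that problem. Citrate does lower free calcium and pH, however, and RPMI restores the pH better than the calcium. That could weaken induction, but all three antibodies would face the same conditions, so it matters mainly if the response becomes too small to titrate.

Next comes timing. Six hours is enough for these genes to respond once interferon appears, but will this agonist produce any in that time, in this material? Diluted blood retains plasma, red cells and granulocytes that are removed from the mononuclear preparations where CpG-C is usually used. That makes the first link uncertain, and comparing antibodies within donors cannot compensate if it breaks.

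I could not predict the outcome from those differences alone. What has been found experimentally is that oligonucleotide agonists can give mostly inflammatory transcription in citrated blood, leaving interferon-stimulated genes near baseline. R848, a small molecule, induces those genes under the same conditions. Nobody should assume that citrate is the culprit, since the explanation remains open. The evidence is also thin, and laboratories do not all agree, so induction should be checked directly.

Since the aim needs endogenous interferon and does not depend on TLR9, I would use R848 in place of CpG-C. My one precaution is a dose-finding pilot in two donors, showing that IFIT1, MX1, ISG15 and RSAD2 rise well above medium and fall with receptor blockade, before committing all eight. With that change, I am fairly confident that the curves will be informative.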